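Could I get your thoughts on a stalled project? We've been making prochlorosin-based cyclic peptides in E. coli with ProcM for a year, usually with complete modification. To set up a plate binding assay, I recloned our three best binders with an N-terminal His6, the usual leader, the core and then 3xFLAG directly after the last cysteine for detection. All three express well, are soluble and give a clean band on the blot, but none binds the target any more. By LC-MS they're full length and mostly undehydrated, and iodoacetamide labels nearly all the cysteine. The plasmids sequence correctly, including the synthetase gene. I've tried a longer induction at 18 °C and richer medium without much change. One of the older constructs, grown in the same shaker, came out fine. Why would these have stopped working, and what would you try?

The likeliest culprit is the 3xFLAG directly after the last cysteine. A tag on the core is part of ProcM's substrate, and even a single FLAG near the ring can prevent modification, possibly because it is so charged and acidic. Your MS and iodoacetamide results show that the peptides are mostly linear, which explains the lost binding. N-terminal His6 is routinely tolerated on ProcA leaders, and the successful older construct argues against growth conditions, so I'd stop adjusting those.

I'd take one binder and try the following in parallel:

1. Remove the FLAG by restoring the stop codon after the core. This is both the quickest test and the likeliest fix. You can detect with anti-His, provided the target isn't His-tagged and you aren't using nickel plates.

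2. Replace the 3xFLAG with a single HA tag and detect with anti-HA. HA is much less charged and can restore cyclization by ProcM, so it is my choice for a C-terminal tag, though you'll need to check it with your cores. Try it both directly after the core and after a spacer of roughly 5 to 10 residues. Use Gly and Ala, since ProcM could dehydrate the serines in a standard Gly-Ser linker. I wouldn't count on a single FLAG or a spacer alone to fix the problem.

3. Move the FLAG to the N-terminus, ahead of the leader, if the leader stays on during the assay. This keeps your detection reagents and restores the original C-terminus, which may itself matter for binding. ProcM may well tolerate FLAG that far from the rings, but confirm it by MS.

The other possibility is that recloning reduced ProcM expression, especially if the backbone or gene order changed. A correct sequence doesn't rule that out, so compare soluble ProcM in old and new strains on a gel. If it is low, or deleting FLAG doesn't restore modification, return to the exact old vector and add only the N-terminal His6.

Before running plates, confirm full dehydration and no iodoacetamide labelling, and include the old peptide as a binding or competition control. Keep your current linear material as a negative control for ring dependence. If every tag causes trouble, biotinylate the original peptides after modification, provided they have an amine away from the binding residues, and detect with streptavidin-HRP.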